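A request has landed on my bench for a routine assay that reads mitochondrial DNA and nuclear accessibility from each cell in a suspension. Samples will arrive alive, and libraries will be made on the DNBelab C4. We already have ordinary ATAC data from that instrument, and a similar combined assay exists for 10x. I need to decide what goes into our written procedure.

The fixative is my biggest decision. Isolating nuclei throws away most mtDNA, while borrowing formaldehyde from 10x would leave only about a sixth of C4 fragments mitochondrial. Crosslinks impeding droplet PCR are the suspected reason. My procedure will therefore specify whole cells, 1 mL of chilled absolute methanol and 10 minutes on ice, followed by a PBS rinse and permeabilization in 0.1% NP-40. I expect roughly four times the mitochondrial share and cleaner transcription start site signal. Since validation is scant, I'll pilot each new cell type.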